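Any step that keeps one part of a sample can throw away the very thing you came for. Take BAFF, an immune protein that forms particles. Mix it with excess soluble receptor on ice and the complex precipitates, for reasons nobody has established. Spin it cold and keep the liquid, as usual, and you have lost almost everything. What carries over to other work is that a treatment can change where your target ends up.

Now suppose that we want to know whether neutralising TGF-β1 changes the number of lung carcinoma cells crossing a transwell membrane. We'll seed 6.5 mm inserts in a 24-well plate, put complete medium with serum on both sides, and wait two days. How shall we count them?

You'll want to lift out the insert and stain it. But that keeps one compartment, and anything that has moved elsewhere scores as nothing. The plate you leave behind is the biochemist's pellet. This antibody can increase the number of cells shed into it, so you could report no effect when more cells have come through.

Cells can cross, let go and settle below, so count the lower well too. Pellet its medium and count the viable cells. Fix the floor in 70% ethanol and count eight random fields. Convert floor and underside counts to whole-surface totals, because the floor is about six times larger. Then add the floaters, and compare that sum between groups.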